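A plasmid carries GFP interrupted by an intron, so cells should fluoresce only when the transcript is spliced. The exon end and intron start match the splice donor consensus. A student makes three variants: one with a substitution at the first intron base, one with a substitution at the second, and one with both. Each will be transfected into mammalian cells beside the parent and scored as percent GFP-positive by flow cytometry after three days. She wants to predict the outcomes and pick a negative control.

**What should she predict for each variant?**

Both single substitutions should leave a substantial green population, possibly approaching the parent's. Only the double should be dark. Silencing takes two hits, meaning both donor bases, or one donor base plus an altered flank. The flanks are the last exon base and intron positions three to six.

**Why is it wrong to expect all three to be nearly dark?**

That expectation comes from natural genes, where either substitution is crippling. Here, consensus flanks probably keep U1 snRNA paired with the donor, and abundant plasmid lets even imperfect splicing carry cells over the gate. Donors that are very rare in genomes can therefore still score well.

**Which control should she choose, and how should she check it?**

She should choose the double mutant, transfect it with a marker of another color, and confirm that marker-positive cells show only background GFP under the parent's gate. The check matters because the rule rests on one intron in overexpressed reporters. She should also record intensity, since similar percentages establish neither equal brightness nor normal splicing.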